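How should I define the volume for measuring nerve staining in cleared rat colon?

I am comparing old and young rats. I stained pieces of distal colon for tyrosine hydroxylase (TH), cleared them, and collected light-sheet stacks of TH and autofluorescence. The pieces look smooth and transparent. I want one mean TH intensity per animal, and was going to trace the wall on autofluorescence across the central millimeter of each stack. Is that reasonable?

Best answer: First establish that the whole wall is there. Outer muscle can peel off and carry away the myenteric plexus while the piece still looks smooth, even in micrographs. You would then trace submucosa as the outer surface and might blame age for the missing signal.

With ages concealed, build 3D surfaces of each entire piece from both channels. Rotate them, looking for ledges where muscle stops, and examine doubtful spots in slices. Keep only wall with complete myenteric and submucosal plexuses, discarding pieces that have none. Dim TH within intact layers stays, since it could be biological.

Next, with TH displayed, cut away bundles arriving from the mesentery. They inflate the mean, and an autofluorescence tracing can retain them. Recognize them by their path, because thresholding could erase plexus too. Remove lumen and mucosa, mask the original TH channel, and divide summed intensity by the remaining volume.

These precautions rest on anatomy and examples from newborn mice, so gauge their effect in your rats by measuring with and without trimming.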